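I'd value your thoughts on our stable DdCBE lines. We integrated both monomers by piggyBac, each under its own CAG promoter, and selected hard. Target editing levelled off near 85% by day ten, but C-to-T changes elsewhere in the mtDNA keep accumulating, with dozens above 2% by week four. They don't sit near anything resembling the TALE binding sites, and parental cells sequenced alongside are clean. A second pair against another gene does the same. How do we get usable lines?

You need to lower expression and stop it once the target is edited. This pattern points to the DddA halves reassembling independently of TALE binding, driven by continuous CAG expression and selection for high expressers.

1. Restart from parental cells with transient mRNA or plasmids. Sort double positives at 48 hours if using markers, and clone around day seven to ten.
2. Lower plasmid expression with a hammerhead ribozyme between the stop codon and polyadenylation signal, T2A linkage of the monomers, or both. Together they can bring off-targets near background in transient use, but recheck target editing, which may fall.
3. Use high-fidelity variants such as T1391A or K1389A, which reduce spontaneous assembly.
4. If you need integration, use low-copy, doxycycline-inducible monomers, compare pulses of two, four and seven days, and check for leakiness.

To salvage existing lines, take your earliest freeze, remove the cassettes with excision-only transposase and subclone. Excision won't reverse mutations, so restarting is probably quicker.

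Keep several independent, editor-free clones, and sequence their whole mtDNA at banking and a month later. Nuclear off-targets are also possible, so confirm phenotypes across clones.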